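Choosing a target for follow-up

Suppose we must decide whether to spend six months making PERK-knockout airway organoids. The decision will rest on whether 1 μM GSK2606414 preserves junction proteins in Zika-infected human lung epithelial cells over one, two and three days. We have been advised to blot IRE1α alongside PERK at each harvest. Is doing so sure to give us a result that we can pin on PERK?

No. The blots show when the result is confounded, but they do not remove the confound. In these cells the drug blocks PERK throughout and also partially lowers IRE1α phosphorylation on days two and three. The cause is unknown, and the blots detect the change regardless.

1. Probe PERK, phospho-IRE1α and total IRE1α at every harvest, because an early or PERK-only check misses the late drop.
2. Include same-day DMSO and mock controls and confirm viability, since culture age and cell death also alter signals.
3. Read PERK by band shift. At low exposure, normalize phospho-IRE1α to total and then to the DMSO mock, so that abundance is not mistaken for phosphorylation. Compare drug with vehicle over three independent repeats.
4. Do not count on a lower dose. Titration has not separated the effects, though the evidence is a single dose series.
5. Base the organoid decision on times when PERK is blocked and IRE1α is spared, because only those support attribution to PERK. Expect that to mean day one. Record protection seen only later as an effect of a treatment lowering both sensors' phosphorylation, and do not commit the six months on that alone.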